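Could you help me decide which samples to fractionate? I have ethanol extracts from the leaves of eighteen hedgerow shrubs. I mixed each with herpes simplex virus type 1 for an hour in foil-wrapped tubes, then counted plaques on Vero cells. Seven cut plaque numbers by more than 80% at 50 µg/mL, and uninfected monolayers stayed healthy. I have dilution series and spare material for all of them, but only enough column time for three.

Picking the fewest plaques could lead you straight to pheophorbide A. Traces of this common chlorophyll breakdown product can explain an extract's entire effect, even under foil.

Quantify it in every extract by HPLC at 650 nm against an authentic standard. Run pure pigment through your identical plaque assay, then read predicted reduction from that curve at extract dose × pigment mass fraction. Fractionate strong, non-toxic extracts that beat their predictions beyond the combined uncertainty, diluting wherever predictions approach 100%. Findings differ between laboratories, so let your curve confirm whether the pigment matters here.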